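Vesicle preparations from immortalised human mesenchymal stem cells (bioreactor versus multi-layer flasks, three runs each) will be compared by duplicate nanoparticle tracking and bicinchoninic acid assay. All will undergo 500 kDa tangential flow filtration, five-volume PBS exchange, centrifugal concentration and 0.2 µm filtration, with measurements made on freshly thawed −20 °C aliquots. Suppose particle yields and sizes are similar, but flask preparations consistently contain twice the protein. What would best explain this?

Let's start with what each measurement sees. Nanoparticle tracking counts objects large enough to scatter detectable light, while the bicinchoninic acid assay responds to essentially all protein, inside vesicles or outside. With similar counts and sizes, we either have twice the protein in each vesicle or extra protein that the tracker misses. Doubling the cargo at unchanged size is a large demand, whereas carrying over other protein is easy.

Would our cleanup remove it? Five volumes of continuous exchange ideally leave just under 1% of a freely passing solute, but starting protein can vastly exceed vesicle protein. Large complexes, matrix proteins and small aggregates are also retained at 500 kDa, then concentrated, and still pass a 0.2 µm filter.

Could thawing mislead us? Storage at −20 °C can rupture or aggregate some vesicles, but ruptured vesicles leave their protein in the tube, and both groups get one thaw in PBS. To hide a genuinely doubled yield, we would need flask preparations to lose half their particles relative to bioreactor preparations, consistently and without a size shift. Selectively losing half the bioreactor protein is similarly unlikely. Freezing may shift absolute values, but it explains this difference poorly.

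Our best explanation is that the flask preparations carry more co-isolated, non-vesicular protein from the cells or medium, so the bioreactor gives a similar yield with about twice the particles per microgram. We can confirm this by size-exclusion chromatography, where most of the excess protein should elute after the vesicles.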